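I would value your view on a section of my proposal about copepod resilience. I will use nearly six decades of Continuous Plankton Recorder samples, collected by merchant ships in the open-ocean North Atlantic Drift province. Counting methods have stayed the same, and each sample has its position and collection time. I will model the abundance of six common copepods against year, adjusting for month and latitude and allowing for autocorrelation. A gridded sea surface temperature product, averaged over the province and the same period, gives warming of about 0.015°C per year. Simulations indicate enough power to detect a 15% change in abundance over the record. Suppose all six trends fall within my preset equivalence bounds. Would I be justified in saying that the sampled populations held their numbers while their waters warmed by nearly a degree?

Your sentence joins two claims, one about numbers and one about the warming those animals experienced. The first has good support. Consistent counting limits methodological drift, month and latitude account for major sampling differences, and allowing for autocorrelation keeps the intervals honest. With adequate power and whole confidence intervals inside your bounds, stability would be more than a failure to find a trend. Changes in towing or in the share of night samples could still affect catches, but they would have to offset real trends rather neatly in all six species.

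The warming figure is arithmetically sound, since 0.015°C per year gives about 0.9°C over the record. But did the water you sampled warm by that much? The gridded average covers the entire province, whereas merchant ships cross it along a few routes, and those routes shift over decades. Warming in the North Atlantic is very uneven, with much weaker trends toward the subpolar gyre. Even a fixed route could have a temperature history quite different from the provincial mean.

Moving routes add a further difficulty. With temperature gradients of roughly half a degree or more per degree of latitude, a modest northward shift could cancel the whole warming signal in the samples. Your latitude term helps correct the abundance trend for that shift, but it does not cover movement east or west, and it cannot establish that the sampled places warmed. You could therefore have six accurate, flat trends from waters that changed very little. You would then be crediting the copepods with resilience to warming they had not encountered.

I cannot tell whether that happened, but your recorded positions and times make it cheap to find out. I would not make the combined claim yet. Extract the gridded temperature for each sample's place and date, and estimate its trend with the same adjustments as abundance, adding longitude to both models. Write the proposal so that this matched estimate, whatever its size, is the warming you report.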